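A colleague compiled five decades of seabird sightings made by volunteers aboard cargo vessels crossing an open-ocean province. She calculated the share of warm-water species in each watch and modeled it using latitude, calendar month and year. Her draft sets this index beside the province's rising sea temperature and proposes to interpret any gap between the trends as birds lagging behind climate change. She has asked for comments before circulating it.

The draft assumes that the watches took place in water that warmed with the province. Shipping lanes can move across temperature differences much larger than fifty years of warming, so the sampled water could have stayed level or cooled. Birds tracking temperature perfectly would then appear to lag. Month and latitude terms leave longitudinal movement uncorrected.

She should take a single gridded sea temperature product and make two tables. One holds every cell and month in the province. The other holds those with watches, weighted as in her bird model. To each she should fit temperature = month effect + a × centered latitude + b × year + error, then compare b and its interval. Monthly means need a separate comparison, because consistently colder routes can still have the right trend.

Evidence for this bias comes from plankton surveying, so only the check will show whether her vessels share it. Agreement would remove this objection. An unresolved difference would restrict her conclusions to the waters observed and leave the claimed lag unsupported.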